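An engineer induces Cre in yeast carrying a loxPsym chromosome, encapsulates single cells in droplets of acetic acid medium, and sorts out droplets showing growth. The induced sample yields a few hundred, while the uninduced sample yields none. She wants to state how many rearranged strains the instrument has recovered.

Growing droplets comprise R rearranged and U unrearranged clones. Counting them all assumes U = 0, which uninduced cells cannot establish: induction favors cells escaping recombination, and some tolerate stress afterward. U may exceed R, though evidence is thin, so measure it.

Test random isolates by PCR across loxPsym sites, finding a positive fraction p. Sequence some negatives, finding a rearranged fraction q. Adding both contributions gives R/(R + U) = p + (1 − p)q. Report counts and uncertainty.

To shrink U next time, select simultaneously for acid tolerance and a Cre-flipped marker, then genotype again.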